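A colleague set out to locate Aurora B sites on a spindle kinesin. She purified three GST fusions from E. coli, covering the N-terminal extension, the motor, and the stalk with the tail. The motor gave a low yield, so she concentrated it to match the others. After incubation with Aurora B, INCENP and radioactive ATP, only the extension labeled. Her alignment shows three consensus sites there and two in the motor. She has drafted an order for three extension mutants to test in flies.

A band appears on such a film only when a fragment both contains a site and presents it to the kinase. Flexible extensions usually do this well. A motor made in bacteria may misfold and show nothing, even though a shorter piece of it would label efficiently. Matching the loading does not fix that. How often it happens is not established, so she should test her own motor before settling the order.

1. Mark the conservation of all five predicted sites, and group the sites into clusters.
2. Cover each motor cluster with a fragment of about 200 residues and a nested one of about 120. This is the step that matters most. Cut into the motor where necessary, preferably in loops, and leave flanking residues around every site.
3. Record each construct's solubility, remembering that a clean band does not prove folding.
4. Repeat the assay with INCENP, adding kinase-dead, GST-only and no-substrate controls.
5. Subtract background and divide by moles of substrate. Advance a region if any fragment covering it labels reproducibly and depends on active kinase.
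6. Shorten or shift pieces that remain blank. Set the motor aside provisionally only when short, soluble versions fail too. Labeling by a different kinase would not validate the Aurora B negative.
7. Mutate conserved sites in every positive region. The extension's brightness is no reason to rank motor sites lower, because ease of labeling does not measure importance to the fly.
8. Confirm each site by alanine substitution or mass spectrometry, and look for it in native kinesin, since cutting can uncover normally buried residues.
9. Test alanine and glutamate versions for rescue of a null mutant. If both fail, either phosphorylation must cycle or the substitutions damage the motor.

Short pieces can also mislead if the kinase needs a distant docking site. If she can obtain folded, active full-length kinesin, she will have less need of them.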